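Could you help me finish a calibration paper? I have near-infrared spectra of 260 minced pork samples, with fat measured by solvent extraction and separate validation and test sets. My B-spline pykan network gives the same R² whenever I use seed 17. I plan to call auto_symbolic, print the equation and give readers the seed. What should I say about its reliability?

A single extraction would wrongly suggest that seed 17 guarantees your equation. Identical reruns can convert well or disastrously while the network's score stays put.

Run about ten seeds, then repeat seed 17, the worst and at least one other about six times each, including in fresh processes. Save every equation immediately. Measure its validation fidelity as R² against the network's predictions, and check accuracy against measured fat. Report failures and spread within and across seeds separately, and publish the coefficients.

Alternatively, train with power-series edges, which need no conversion.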